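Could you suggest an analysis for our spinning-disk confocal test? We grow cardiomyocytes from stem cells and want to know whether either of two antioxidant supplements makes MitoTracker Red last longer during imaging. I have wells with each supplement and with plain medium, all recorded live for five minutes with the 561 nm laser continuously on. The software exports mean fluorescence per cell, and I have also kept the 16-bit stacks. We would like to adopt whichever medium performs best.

Work from the stacks, because the export could select the wrong medium. On a spinning disk too, light can injure mitochondria and let dye pass into the endoplasmic reticulum (ER). It still contributes to the cell mean there, so a medium that permits heavy leakage may appear protective. Here is my plan.

1. Establish a fair comparison. Confirm equal illumination, similar initial cellular brightness and no rescaling between frames.
2. Give each cell a fixed boundary and a neighboring cell-free patch.
3. Identify mitochondria at every time point, which is the step that matters most. Apply mild smoothing to a copy and rerun Otsu thresholding on each frame, using the same procedure for all media. Reusing one mask misses movement, and reusing one threshold hides fading.
4. Audit early, intermediate and late masks for lost mitochondria or included ER. Truncate the trace where they fail, or repeat with an independent mitochondrial marker.
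5. Read unfiltered means for mitochondria (M), the entire cell (C), cytoplasm beyond a slightly dilated mask (O) and the empty patch (B).
6. For frame n, calculate [M(n) − B(n)]/[M(1) − B(1)] and overlay the matching C curve. Compare media by when mitochondria have lost a fifth of their signal and by what remains at five minutes.
7. Follow (O − B)/(M − B) as a separate readout. An increase, initial brightening or C outlasting M points to relocated dye. Verify it using line profiles in cells expressing an ER marker.
8. Record when mitochondrial full width at half maximum has increased by 25%. Confocal resolution can miss modest swelling, so interpret an unchanged width cautiously.

The masks and ratio have not been formally validated, so adopt a medium only if its advantage survives small threshold adjustments. A benefit could reflect less bleaching, leakage or swelling, and a claim about bleaching itself requires immobilized dye. Your export will do for future runs if the dye stays mitochondrial and the two curves coincide.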